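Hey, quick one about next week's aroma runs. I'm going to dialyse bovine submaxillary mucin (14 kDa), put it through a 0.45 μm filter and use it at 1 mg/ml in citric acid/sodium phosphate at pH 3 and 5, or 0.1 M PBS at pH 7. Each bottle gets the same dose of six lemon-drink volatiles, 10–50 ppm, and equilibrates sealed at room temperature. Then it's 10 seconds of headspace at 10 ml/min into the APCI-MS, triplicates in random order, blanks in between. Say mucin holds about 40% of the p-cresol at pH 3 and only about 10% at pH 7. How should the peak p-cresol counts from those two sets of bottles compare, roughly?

I start from the fact that headspace concentration follows the free, neutral p-cresol in solution. With equal doses, about 60% is free at pH 3 and 90% at pH 7.

Could pH change its volatility independently of mucin? Its pKa is about 10.3, so less than 0.1% is ionised even at pH 7, which is negligible. The buffers also differ in salt, but at these strengths I would expect salting out to shift the comparison by roughly 10% or less, well short of the binding effect.

I also wonder about extra signal from the other volatiles. If citral is among them, it can degrade in acid to give some p-cresol, but erasing this gap would take several ppm or more, which is unlikely over a few hours at room temperature. Terpenoid fragments can also contribute at m/z 109, and a bottle with p-cresol omitted would show any background to subtract.

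So I expect the pH 3 bottles to give about two-thirds of the peak p-cresol counts of the pH 7 bottles, since 0.6 divided by 0.9 is 0.67. Put the other way, pH 7 should read about 1.5 times as high.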